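To learn how a bacterium makes its brown pigment, microbiologists look for the precursor in the broth. One such precursor peaks as colour first appears and nearly vanishes during darkening, probably through oxidation. Testing a richly coloured culture can point to the wrong pathway.

Pharmacologists face something similar when simulating digestion of oily medicines. Drug levels in the watery phase can collapse in minutes and partly rebound, possibly because digestion products temporarily exceed what the fluid can hold. In each case, waiting erases the evidence.

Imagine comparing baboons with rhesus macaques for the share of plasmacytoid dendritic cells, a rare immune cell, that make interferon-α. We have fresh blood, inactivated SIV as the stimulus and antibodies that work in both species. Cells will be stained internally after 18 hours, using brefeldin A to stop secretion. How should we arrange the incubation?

This is another process with a starting gun and an uncertain duration. Interferon, like the precursor, may come and go unseen, for only cytokine still inside the cell can be stained. The species that stops first would look least capable.

That danger is real in sooty mangabeys, whose induction is strong at 2 hours and dwindles earlier than in macaques. Baboons need checking. Process the blood promptly, and start with brefeldin A at 10 µg/mL 2 hours after stimulation. Compare this with additions at 4 and 8 hours on the same draw, follow interferon mRNA in unblocked wells, and adopt for both species a time that captures the shorter response.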